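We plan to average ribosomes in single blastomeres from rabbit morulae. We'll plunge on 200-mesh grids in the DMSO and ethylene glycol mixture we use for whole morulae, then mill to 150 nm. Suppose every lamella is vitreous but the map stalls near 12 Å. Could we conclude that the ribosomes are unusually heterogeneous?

Your specimen has shrunk while its treatment has stayed the same. A safeguard sized for a demanding case can be excessive in an easier one, and confirming that it worked won't reveal that. Single cells probably cool faster than morulae, so yours may carry needless cryoprotectant. This lowers protein contrast, and the resulting alignment errors could pass for biological variety.

Before making that claim, find the least cryoprotectant your cells need. Isolated 6/8-cell mouse blastomeres vitrify in 2.33% of each agent, roughly a third of the intact-embryo dose, while 1.75% is insufficient. For rabbit cells, excess is only a suspicion, so step down from your present mixture until crystalline ice appears and keep the lowest reliable concentration. Then compare it with the original at matched thickness, defocus and particle count. If the dose was limiting, contrast and resolution should both improve.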